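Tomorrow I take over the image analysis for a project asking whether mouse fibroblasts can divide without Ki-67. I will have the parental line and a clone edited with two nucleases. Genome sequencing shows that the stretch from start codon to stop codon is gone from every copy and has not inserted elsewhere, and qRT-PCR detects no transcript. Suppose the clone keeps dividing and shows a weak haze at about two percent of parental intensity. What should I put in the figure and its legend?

A hasty legend would say that the clone retains two percent of its Ki-67, which would mistake raw fluorescence for protein and weaken a sound result.

I know when a haze deserves suspicion. If an edit only removes a mouse gene's start codon, or shifts the frame just after it, the rest of the coding sequence remains. When that mRNA escapes decay, it can give a little real protein, and using the mutant as a blank would hide it.

This clone has no Ki-67 coding sequence left. Sequencing has also dealt with the possibility that the intended deletion was really a rearrangement, and the RNA result agrees. With nothing to translate, the haze is background, and I can do the ordinary analysis.

1. I will use parental and deleted cells that were fixed and stained together, so that the background in one applies to the other.
2. I will keep the imaging settings identical and check that the brightest parental nuclei lie within the linear range.
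3. I will outline nuclei using the DNA stain, so that dim cells are included as reliably as bright ones, and measure the mean Ki-67 channel intensity in each.
4. I will subtract the clone's average from the nuclear values in the same staining batch. This blank includes cross-reactions of the primary antibody, which a secondary-only well would miss.
5. I will display both lines on the same scale, with an overexposed pair that includes mitotic cells, since those are normally the brightest.
6. I will assess division from cell counts and EdU uptake across independent cultures, reporting any difference in rate.

There is no reason to spend time on siRNAs or to build another line to explain the haze. The legend will call it background, and if the counts confirm division, I will conclude that these fibroblasts can divide without Ki-67.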